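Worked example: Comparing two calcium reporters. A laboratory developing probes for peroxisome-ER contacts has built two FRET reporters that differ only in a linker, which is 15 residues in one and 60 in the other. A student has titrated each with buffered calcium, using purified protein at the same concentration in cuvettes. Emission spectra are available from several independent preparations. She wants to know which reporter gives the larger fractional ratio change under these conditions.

Linker comparisons need special care when the proteins bridge organelles inside cells. There, a new linker can change how much protein reaches peroxisomes and where the peroxisomes lie, while native ACBD5 contacts can conceal differences in function. Such experiments call for matching on targeting and position, with ACBD5 both present and depleted.

These measurements, however, were made on purified protein in solution. A cuvette contains no organelles to reach or move and no native tether to compensate, so the ordinary comparison is appropriate.

Subtract the buffer blank and divide acceptor emission by donor emission at each free calcium concentration. Keep pH, temperature and ionic strength constant, and confirm that each titration reaches a plateau. For every preparation, calculate the fractional change as (Rsat − R0)/R0, where R0 is the calcium-free ratio and Rsat is the saturated ratio. Compare the reporters using preparations as replicates, and give the difference with a confidence interval.

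A reproducible difference can be assigned to the linker change, and it answers the student's question for the buffer tested.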